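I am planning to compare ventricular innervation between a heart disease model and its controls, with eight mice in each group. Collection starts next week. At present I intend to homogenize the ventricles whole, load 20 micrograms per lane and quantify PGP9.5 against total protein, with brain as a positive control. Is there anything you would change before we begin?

Yes, fix a matched slice from every heart before homogenizing. Ventricular PGP9.5 (UCHL1) is mainly a cardiomyocyte product, even in controls, and injury can increase it. Neither brain lysate nor normalization makes that band a nerve measurement.

Co-label the sections for PGP9.5, a myocyte marker and tyrosine hydroxylase. Threshold above the myocyte staining, keep fibers lying outside those cells, and calculate fiber area over myocardial area per animal. Measure myocyte size too. Evidence on the precise split is slim, so validate any bulk marker in denervated tissue before relying on it.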